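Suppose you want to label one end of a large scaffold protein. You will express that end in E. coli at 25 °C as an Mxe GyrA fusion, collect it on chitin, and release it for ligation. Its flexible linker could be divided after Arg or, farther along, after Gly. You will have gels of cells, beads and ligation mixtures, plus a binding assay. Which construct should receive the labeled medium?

The gel bands arise from cleavage at two stages. Cleavage inside cells separates fragment from tagged intein too soon, whereas thiol cleavage on the beads supplies useful thioester.

**1. Why not simply choose Arg, as cleavage tables suggest?**

Arg, Lys and Gln junctions often lose roughly half at the first stage, though some lose little. Gly performs well at the second despite its reputation, supplying tens of milligrams per liter.

**2. Would more intact fusion at the Gly site prove that Gly protects it?**

No. Position changes along with residue, and sites ending in the same residue can differ about fourfold. Compare Gly with Arg at the same position. The pattern is known from one protein's flexible linker, and laboratories disagree, so your scaffold needs its own check.

**3. How should you decide?**

Grow unlabeled cultures for several sites, including that matched pair. Estimate intact fusion at harvest, check the beads after thiol release, and ligate at identical concentrations. Test binding, then give the labeled medium to the construct producing the most binding-competent, full-length scaffold per liter.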